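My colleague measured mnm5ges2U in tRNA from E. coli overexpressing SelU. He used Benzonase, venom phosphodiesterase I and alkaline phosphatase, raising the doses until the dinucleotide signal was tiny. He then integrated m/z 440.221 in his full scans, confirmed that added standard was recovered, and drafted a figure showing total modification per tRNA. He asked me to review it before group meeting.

The word "total" is not yet supported. Forcing dinucleotide cleavage apparently also creates a product 154 Da above the nucleoside, and added standard skips that step. He should extract m/z 594.2 ±0.2 over the full run and require matching isotopes, modified-base fragments and a clean enzyme blank. Any confirmed product belongs in the sum with the nucleoside and dinucleotide, each divided by its own response factor. Its identity and abundance remain unsettled, so if it is prominent and uncalibrated, his figure should show the current values as lower bounds.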